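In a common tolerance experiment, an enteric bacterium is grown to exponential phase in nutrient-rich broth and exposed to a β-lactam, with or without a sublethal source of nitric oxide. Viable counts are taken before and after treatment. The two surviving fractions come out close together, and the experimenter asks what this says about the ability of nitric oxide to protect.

Let S be final CFU divided by initial CFU, so protection equals log10(S with both / S with drug). Killing apparently depends on proton motive force, so protection stays near zero while that force persists. Rich broth seems to sustain it despite nitric oxide. Hence zero is inconclusive, and three checks follow. Repeat the identical dose in minimal 0.4% glucose medium to restrict alternative energy supplies. Include a nonlethal uncoupler, roughly 50 µM CCCP, to show that depolarization can protect. Finally, compare membrane potential in both media with DiSC3(5), since this explanation remains provisional.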